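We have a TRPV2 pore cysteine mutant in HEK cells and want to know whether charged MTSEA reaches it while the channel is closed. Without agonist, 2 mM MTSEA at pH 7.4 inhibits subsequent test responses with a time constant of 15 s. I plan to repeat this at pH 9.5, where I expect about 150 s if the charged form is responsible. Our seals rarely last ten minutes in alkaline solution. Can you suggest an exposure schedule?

Provisionally expect a time constant near 30 s, and schedule 120 to 150 s of cumulative exposure, extending it if there is no plateau. At 2 mM, modification may be nearly saturated, apparently limited by slow exposure of the cysteine. Losing nine tenths of the charged form may therefore only double τ, which your criterion would misread as evidence against it. Extra thiolate need not speed things up either. This estimate has thin support, so test it at your site.

1. Record at 0.1 mM as well as 2 mM at both pH values. The dilute runs will take longer, especially in alkaline solution.
2. Interleave reagent-free sweeps for rundown, measure after washout, and include intracellular cysteine as a scavenger.
3. Use each solution's measured pH to calculate the charged fraction, 1/(1 + 10^(pH − 8.5)).
4. Fit τ = τmin × (1 + K/C) separately for charged and neutral concentrations, where τmin is the floor and K gives half the maximal rate.

Prefer the species whose four points rise in order along one line against 1/C.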